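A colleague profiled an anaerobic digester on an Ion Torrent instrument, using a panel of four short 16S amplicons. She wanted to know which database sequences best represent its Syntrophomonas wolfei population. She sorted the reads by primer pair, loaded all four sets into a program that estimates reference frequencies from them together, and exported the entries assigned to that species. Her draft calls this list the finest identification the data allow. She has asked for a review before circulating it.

Sent out now, the draft could list references that are there only to absorb surplus reads, and overlook a sharper answer from one amplicon. The program fits counts on the assumption that a reference contributes equally to every region it amplifies. When PCR favors a species in one region, the fit can explain the excess by adding relatives predicted to amplify only there. Sequencing errors, including this instrument's homopolymer errors, can recruit further near matches. Four regions should help on average, but that guarantees nothing for S. wolfei.

The main revision is to compare the combined result with each amplicon's own result:

1. Build the database for the panel's primers and read length, allowing two mismatches per primer.
2. Drop reads below 0.01% of their region's total. Exclude references that match a region's primers perfectly yet have no reads there. Check depth, because a shallow amplicon can eliminate a rare, real organism at this step.
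3. Reconstruct the entire community five times under the same settings, once per amplicon and once with all four.
4. From each run, gather every group of indistinguishable references classified as S. wolfei. Keep the small groups, since divergent gene copies or errors can spread one organism over several.
5. Share each group's frequency equally among its members, and rescale the shares to sum to one within the species. From these proportions p, calculate ambiguity as exp(−Σ p ln p).
6. Report all five values, and adopt the least ambiguous run's candidates provisionally.

If a single amplicon wins, compare the species' read counts across regions and look for added references that amplify in just one. Picking the narrowest run is not a validated rule, so test its candidates against the other amplicons' reads and, if an isolate is obtainable, a full-length Sanger sequence. The draft should also say that no run can identify a sequence absent from the database.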